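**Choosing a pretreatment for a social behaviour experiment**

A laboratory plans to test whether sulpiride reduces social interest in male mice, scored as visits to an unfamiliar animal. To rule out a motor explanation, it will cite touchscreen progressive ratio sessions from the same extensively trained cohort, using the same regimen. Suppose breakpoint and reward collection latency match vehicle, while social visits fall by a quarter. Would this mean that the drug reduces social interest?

That conclusion depends on movement being unaffected, which these task scores cannot establish. In well-trained male mice, sulpiride at 100 mg/kg intraperitoneally, 20 minutes before the touchscreen task, lowers beam-break rates by around 30% with no clear change in breakpoint or latencies. A mouse that moves less could make fewer visits while remaining just as interested.

Since the pattern varies between regimens, examine activity at the dose and delay actually used. Obtain front and rear beam counts from the touchscreen sessions, repeating the sessions if none were recorded, and divide by session duration. Express each animal's front rate, rear rate, breakpoint and latency as 100 × (drug − vehicle) / vehicle. Compare these changes with confidence intervals. Track distance travelled in the social arena as well, because that is where the claim applies.

If activity falls while the task scores hold, the motor explanation remains open. The laboratory should then report fewer visits alongside reduced activity, and withhold the claim of a selective loss of social interest.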